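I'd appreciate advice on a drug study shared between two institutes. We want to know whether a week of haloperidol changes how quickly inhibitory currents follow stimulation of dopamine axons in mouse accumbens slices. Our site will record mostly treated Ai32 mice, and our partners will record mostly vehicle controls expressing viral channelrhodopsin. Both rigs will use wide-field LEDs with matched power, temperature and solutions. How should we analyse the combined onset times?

The usual analysis would pool both sites and compare drug with vehicle, but that would confuse treatment with expression route. In accumbens, these currents start later with Ai32 than with virus, even under matched conditions. Your allocation could make an inactive drug appear to slow transmission.

Change the allocation first. Randomise mice to drug and vehicle within each route, recording both treatments at each site.

Next, find the delay between LED onset and current onset in every sweep, and summarise each cell by its mean and standard deviation. Analyse the standard deviation, or jitter, as its own endpoint. Small jitter cannot rule out a steady offset, and its similarity between routes is known only for dorsal striatum, so check it in your accumbens cells.

Should you also ask whether the input remains direct, use a known monosynaptic reference from the corresponding route and conditions. Estimate drug minus vehicle latency separately for Ai32 and viral mice, allowing for multiple cells per animal, and base your conclusion on those two contrasts.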